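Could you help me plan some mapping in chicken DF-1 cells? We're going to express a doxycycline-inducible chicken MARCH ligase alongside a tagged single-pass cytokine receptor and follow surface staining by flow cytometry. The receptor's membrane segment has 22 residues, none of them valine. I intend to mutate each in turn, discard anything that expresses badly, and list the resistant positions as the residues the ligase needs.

Add one construct before you order: the receptor with all 22 residues replaced by valine and both flanks intact. A point mutant can resist a ligase even when the whole native segment is replaceable, and good expression doesn't exclude that. Whether chicken ligases behave this way is unknown, so let the replacement decide what you claim.

Extend the scan five residues outside the membrane and three inside, since recognition can involve those too. Then run wild type, polyvaline and one resistant mutant for two days with and without 500 ng/ml doxycycline. Include a tailless but anchored receptor as the resistant control.

Calculate susceptibility as 1 − (log P − log B)/(log M − log B), using geometric mean fluorescence with ligase (P), without it (M) and in untransduced cells (B).

If polyvaline expresses poorly, change scaffold before concluding anything. If it reaches the surface and resists, confirm that another ligase acts on it, then restore candidate residues. If it remains susceptible, present your transmembrane hits as substitutions that impair downregulation at positions whose native side chains are dispensable.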